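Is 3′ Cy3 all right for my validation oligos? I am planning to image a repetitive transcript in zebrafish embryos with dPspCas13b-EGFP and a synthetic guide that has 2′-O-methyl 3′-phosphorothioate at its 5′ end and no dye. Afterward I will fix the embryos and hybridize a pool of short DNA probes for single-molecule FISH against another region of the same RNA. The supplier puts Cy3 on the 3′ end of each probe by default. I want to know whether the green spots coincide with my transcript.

Yes, that is a standard way to label FISH probes. The end matters when the oligo is a dPspCas13b guide for live imaging in these embryos. There, 3′ Cy3 sits on the direct repeat and abolishes RNA labeling, so the dye goes on the 5′ spacer end.

Your Cy3 oligos are DNA probes applied after fixation. They have no direct repeat and never have to function with Cas13. They only need to hybridize, and 3′-labeled probes detect RNA well in fixed embryos. Your actual guide is already modified at the appropriate end, and its lack of dye leaves the Cy3 channel free.

Follow your usual FISH protocol, with fixation and permeabilization conditions that preserve the EGFP signal. Aiming the probes at a separate region is sensible, as they will not compete for the guide's sites. Include a no-probe control for autofluorescence, check the alignment of the two channels, and score the fraction of EGFP spots that overlap a FISH spot. Accept the supplier's default and order the pool with 3′ Cy3.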